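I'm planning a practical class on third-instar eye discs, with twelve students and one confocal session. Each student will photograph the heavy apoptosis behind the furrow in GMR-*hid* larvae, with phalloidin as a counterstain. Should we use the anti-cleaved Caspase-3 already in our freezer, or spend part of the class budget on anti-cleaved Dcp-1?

**Reply:** The choice between detectors matters most when the target is faint, because one that handles an abundant signal may still miss a sparse one. In normal eye discs, Caspase-3 can show almost nothing even when an induced control stains beautifully. Dcp-1 sometimes uncovers death ahead of the furrow there, although results differ between labs, and a baseline project would need to check it locally.

For that problem to affect your class, the students would have to be examining ordinary developmental death. GMR-*hid* drives massive apoptosis, and strongly induced death is just what Caspase-3 staining detects well.

Use the antibody in your freezer at its usual working dilution. Have the students locate the furrow with phalloidin and photograph the labeled cells behind it, as you planned.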